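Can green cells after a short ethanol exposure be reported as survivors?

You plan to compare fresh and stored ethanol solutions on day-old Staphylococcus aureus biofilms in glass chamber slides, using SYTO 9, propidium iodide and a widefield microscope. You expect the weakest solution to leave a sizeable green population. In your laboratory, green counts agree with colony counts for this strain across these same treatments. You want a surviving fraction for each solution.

Score the slides in the ordinary way, dividing green-only cells by the total of green-only and red cells. Keep the growth conditions, dye concentrations and imaging settings that you normally use, and include an untreated control.

There is a circumstance in which this calculation can mislead. Staphylococcal biofilms exposed to ethanol may contain many cells that stain as hollow green rings. These are probably damaged, but a widefield microscope can make them look like filled, live cells. Experience of this varies from lab to lab, so each needs to check its own staining against plating. Green counts that stayed high while colonies fell would be a reason to take high-resolution images and count rings separately.

Your green counts already follow colony counts in the same strain under the same treatments, which is the check that matters. Any rings present are not materially inflating survival, so a separate ring count would not change your conclusion. Report the green fraction for each solution, and cite the agreement with plating as its support.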